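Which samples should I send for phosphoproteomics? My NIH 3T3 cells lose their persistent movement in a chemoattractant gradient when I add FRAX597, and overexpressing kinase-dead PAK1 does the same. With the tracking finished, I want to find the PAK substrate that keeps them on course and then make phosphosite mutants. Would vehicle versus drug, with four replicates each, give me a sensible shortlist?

Best answer: Hold the samples until you know that a missing phosphorylation explains the wandering. Both your treatments leave inactive PAK in place, and in fibroblasts it seems to act as a scaffold that boosts PI3K. You could spend months mutating real PAK sites that have nothing to do with your phenotype.

Not every lab sees this, so first check phospho-AKT/total AKT, cortactin rings and spreading after drug treatment. Whatever the blot shows, repeat the tracking with vehicle, FRAX597, 10 µM LY294002 and the combination, added an hour ahead, each with and without a gradient. Calculate persistence as net displacement/path length over equal times, then subtract the no-gradient value.

The decisive comparison is the combination against LY294002 alone. It only counts if LY294002 spares the gradient response, any excess signalling is suppressed, and PAK stays inhibited.

If the response returns, cells can persist without PAK catalysis under those conditions, and I would rethink the screen. If a deficit remains, submit all four treatments and prioritise sites that FRAX597 still lowers when PI3K is blocked.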